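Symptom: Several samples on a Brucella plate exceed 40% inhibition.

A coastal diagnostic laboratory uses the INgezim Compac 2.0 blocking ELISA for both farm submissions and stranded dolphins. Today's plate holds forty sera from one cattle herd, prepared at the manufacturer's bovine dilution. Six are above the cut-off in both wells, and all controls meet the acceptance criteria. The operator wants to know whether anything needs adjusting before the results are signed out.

Check which species supplied the serum. Dolphin serum tested at livestock dilutions can inhibit this assay without Brucella exposure, which is why it is provisionally run at 1:20. This plate contains cattle serum under the conditions validated for cattle, so that concern does not apply and no adjustment is needed. Accept the run at the 40% cut-off and sign out the six samples as seropositive on screening. Refer them for standard confirmatory testing, and notify the animal health authority as local rules require.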